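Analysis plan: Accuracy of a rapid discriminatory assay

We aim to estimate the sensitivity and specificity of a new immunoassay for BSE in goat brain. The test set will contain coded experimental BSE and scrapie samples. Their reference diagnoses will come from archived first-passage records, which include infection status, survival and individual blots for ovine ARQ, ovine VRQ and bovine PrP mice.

Band-size diagnoses would distort both estimates, because goat BSE sometimes gives 21K in tgShpIX ARQ mice and scrapie often gives 19K in the other two hosts.

We will instead multiply each line's fraction positive by 1.00, 0.83, 0.67, 0.50 or 0.33 for mean survival below 200, 300, 400, 500 or 600 days respectively, or otherwise by 0.17.

A BSE diagnosis will require VRQ to fall about 0.5 or more below both others, with mostly diglycosylated bovine PrP blots. Scrapie will likewise require agreement between profile and blots. Unresolved samples will be listed separately.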